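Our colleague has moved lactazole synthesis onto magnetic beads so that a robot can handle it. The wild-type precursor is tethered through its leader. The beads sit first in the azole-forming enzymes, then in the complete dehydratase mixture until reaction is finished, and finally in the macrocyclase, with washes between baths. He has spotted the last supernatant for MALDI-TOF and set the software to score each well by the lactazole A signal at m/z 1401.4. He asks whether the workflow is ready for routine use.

Replace the three baths with one containing all the enzymes, and score three masses in every well. As built, the workflow should deliver mostly Dha4-lactazole, which is one water lighter than the target.

The second bath lets the dehydratase work with no macrocyclase present. Having the azoles already installed does not restrict it to the four native sites, so all five free serines react. Merging only the last two baths is no cure, because that schedule favors a product that retains an extra serine and is 18 Da too heavy. Ring closure appears to compete with the slower dehydrations, so its timing sets the direction of the error.

He can check and correct the workflow as follows.

1. Elute some peptide after each of the first two baths and measure it. Each azole removes 20.026 Da and each dehydration 18.011 Da. A drop of about 90 Da across the second bath indicates five dehydrations, against 72 Da for four.
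2. Subtract the leader amide and another 18.011 Da from the modified precursor mass to predict the neutral macrocycle. Include the tether in both precursor and leader.
3. Inspect the singly protonated ions at m/z 1383.4, 1401.4 and 1419.4. On LC-MS, extract their doubly charged counterparts at 692.20, 701.20 and 710.21 with 0.1 m/z windows.
4. Elute the spent beads and look for leader amide by LC-MS. Search about 100 m/z either side of the 4+ precursor for stalled material.
5. Run the single bath overnight at 25 °C with 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP.
6. Place the dehydrations by MS/MS, and compare retention and fragments with authentic lactazole A.

The kinetic explanation is an inference, and tethering may change the rates. He should try all three schedules on beads before fixing the robot's program.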